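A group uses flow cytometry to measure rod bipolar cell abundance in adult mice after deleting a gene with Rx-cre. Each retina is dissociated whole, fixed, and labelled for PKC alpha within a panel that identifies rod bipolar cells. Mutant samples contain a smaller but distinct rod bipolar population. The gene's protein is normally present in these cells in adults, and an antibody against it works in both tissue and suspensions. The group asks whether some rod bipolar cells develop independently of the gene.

**Question 1. Why does the remaining population not settle the matter?**

Rx-cre can produce complete deletion in nasal retina and mosaic deletion elsewhere. Dissociating the whole retina mixes these regions, so the sample includes cells with an intact gene, just as a dorsoventral section does. For a cell-autonomous requirement, the measured fractional loss is about the true loss times the fraction recombined. If a quarter of the lineage escaped, expect about a quarter of the cells to remain even when the gene is essential. Acquiring more events cannot remove this bias.

**Question 2. How should the samples be prepared and compared?**

Mark orientation while each eye is still in the orbit, and record its side, because both are needed to locate nasal retina. Stain several oriented wholemounts for the target protein, with a Cre reporter as support if available. Choose dissection boundaries from deletion alone. This check matters because the nasal bias has been described only qualitatively, in one colony.

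If the map agrees, cut out the fully deleted nasal region before dissociation and run it in its own tube. Process the other regions separately. Take control pieces of matching position and eccentricity, and use identical digestion and gates. Report the nasal comparison as the primary result. Gate on rod bipolar cells specifically, since a general bipolar marker could hide a selective loss. Because cytometry gives proportions among recovered cells, confirm the loss with an independent marker in nasotemporal sections. Look for indirect effects on other cell types in all regions.

**Question 3. What would show that a remaining cell can do without the protein?**

Add the target antibody to the panel, using control rod bipolar cells as the positive reference and verified deleted tissue as the negative. Target-positive survivors escaped recombination. Convincingly negative survivors, confirmed in tissue, show that the type can persist without the protein. An almost empty nasal gate, with only positive survivors elsewhere, supports an essential role.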